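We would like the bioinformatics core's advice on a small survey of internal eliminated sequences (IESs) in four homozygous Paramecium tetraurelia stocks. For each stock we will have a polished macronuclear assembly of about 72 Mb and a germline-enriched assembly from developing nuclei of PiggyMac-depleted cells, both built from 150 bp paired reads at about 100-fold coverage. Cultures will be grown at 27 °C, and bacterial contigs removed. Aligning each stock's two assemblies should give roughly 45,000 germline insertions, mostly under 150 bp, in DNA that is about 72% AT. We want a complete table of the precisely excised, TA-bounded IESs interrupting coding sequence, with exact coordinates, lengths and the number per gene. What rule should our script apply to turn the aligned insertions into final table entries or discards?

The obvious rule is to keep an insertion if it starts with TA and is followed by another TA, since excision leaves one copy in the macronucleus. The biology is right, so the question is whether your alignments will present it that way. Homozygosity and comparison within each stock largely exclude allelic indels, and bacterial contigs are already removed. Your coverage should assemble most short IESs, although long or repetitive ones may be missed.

An aligner reports the cheapest description of a difference, which need not be what the cell did. It can slide a gap along the repeated TA and any matching neighbours, so every equivalent placement needs testing. It also pays for each gap it opens, so it may prefer one long gap with a few mismatches to two gaps almost touching. Two neighbouring IESs would then appear as one insertion with a faulty junction.

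That shows a blind spot without showing that anything falls into it. There is limited experimental evidence in this organism, beyond what scoring rules could predict, that some IESs sit just one or a few retained bases apart, even within genes. Each discarded pair would cost your gene count two.

Have the script first accept insertions explained exactly by one TA-bounded deletion. For each failure, search the local germline sequence for two TA-bounded deletions, each at least about 26 bp, that together leave precisely the macronuclear sequence, spacer included. Chance matches are easy at 72% AT, so require reads across the spacer and outer junctions. Enter supported splits as two IESs, and discard only what neither model explains. Report leftmost coordinates with any alternatives, include one TA in each length, and count entries whose retained TA lies in coding sequence.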